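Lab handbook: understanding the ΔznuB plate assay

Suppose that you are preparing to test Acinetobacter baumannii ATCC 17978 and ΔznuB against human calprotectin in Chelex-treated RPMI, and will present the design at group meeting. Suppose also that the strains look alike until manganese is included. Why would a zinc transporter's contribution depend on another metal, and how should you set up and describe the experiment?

With manganese and zinc both scarce in this medium, both strains grow poorly even before calprotectin is added. With manganese supplied, the mutant is the more sensitive strain, because it handles zinc shortage badly. Why manganese makes this visible is still an open question. It might lift a manganese shortage that restrains wildtype, or it might obstruct a backup zinc route on which the mutant relies. Present both as possibilities.

1. Add 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄ to the treated RPMI, because Chelex removes these metals too.
2. Prepare calprotectin in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. Combine one part with four parts medium for final doses of 0–400 µg/mL. The fixed proportion keeps the buffer equal across wells.
3. Bring the main series to 25 µM manganese, and leave zinc out. This choice matters most, since it exposes the defect.
4. Include controls with neither metal, 25 µM zinc alone, and both. Laboratories do not all obtain the same outcome, so you need evidence from your own strains and medium.
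5. Dilute overnight cultures 1:20 into Chelex-treated RPMI without added metals for one hour, then 1:50 into the wells. This reduces metal carryover.
6. Examine the raw curves, since ratios can disguise weak growth. Then divide growth at 10–12 hours by that of the same strain and medium without calprotectin.
7. At 100 µg/mL, check that manganese separates the strains and zinc brings them together, which ties the difference to zinc shortage. Check also that manganese does not depress the mutant without calprotectin, which would distort its baseline.

Since the gap's size may reflect more than zinc uptake, avoid presenting it as a transport measurement. Once the controls pass, report it as increased calprotectin sensitivity in the presence of 25 µM manganese.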